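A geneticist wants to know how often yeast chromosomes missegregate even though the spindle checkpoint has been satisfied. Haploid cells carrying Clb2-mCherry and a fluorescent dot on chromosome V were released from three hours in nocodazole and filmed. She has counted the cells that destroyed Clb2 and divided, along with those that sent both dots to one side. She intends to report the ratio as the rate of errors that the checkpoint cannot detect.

Clb2 destruction follows either satisfaction or slippage, so her ratio is p = f·a + (1 − f)·b, where f is the slipping fraction, a its error rate, and b the rate she wants. After such washouts f can exceed one half, so slippage could account for most errors.

Isolating b requires classifying individual cells. She should refilm from G1 with Mad2 in a separate colour, set a threshold at 1.1 times the highest G1 spot-filtered signal, and count errors only among complete degraders below threshold when Clb2 starts falling. Selecting late dividers cannot substitute, since they also slip.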